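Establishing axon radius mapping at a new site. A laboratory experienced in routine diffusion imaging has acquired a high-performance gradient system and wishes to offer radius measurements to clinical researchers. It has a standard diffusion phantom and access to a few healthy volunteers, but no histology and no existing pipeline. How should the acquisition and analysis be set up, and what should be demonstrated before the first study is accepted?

Start by reproducing an established protocol, such as the high-b spherical mean approach of Veraart and colleagues. With gradients near 300 mT/m, use b = 6,000 and 30,000 s/mm² with roughly 120 and 240 directions, 2.5 mm voxels, and pulse duration and separation near 15 and 30 ms. Keep timing constant, and add low shells, interleaved unweighted images and reversed phase encoding. For weaker gradients, simulate the resolution limit first.

Save phase data so that complex denoising can reduce the noise floor, or otherwise model Rician bias. Correct Gibbs ringing, motion, eddy currents and susceptibility distortion with MRtrix and FSL, then fit using voxelwise b-values corrected for gradient nonlinearity.

Before accepting a study, demonstrate the following:

- Phantom diffusivity is accurate within a few percent at known temperature, including off-center, and stable over a session. This validates the gradients only.
- Simulated radii are recovered at the measured SNR.
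- Five or more volunteers, rescanned on separate days, give tract-level variation of about 5% or less.
- Known patterns appear, such as larger radii in the corticospinal tract than in the genu.
- The proposed effect is detectable with the planned sample.

Repeatability cannot validate the model, so also estimate radii from the same shells' spherical variance (second-order harmonics), averaged within coherent tract segments. These must match the spherical mean radii if the signal comes from one axonal compartment. If noise and the assumed axial diffusivity cannot explain an offset, report both without attributing them solely to axons.

Then freeze the pipeline and offer tract averages, since voxelwise estimates are noisy. Tell users that the result is an effective radius, weighted toward the largest axons and possibly inflated by glial processes even when both estimates agree, and that pathology such as inflammation can confound it.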